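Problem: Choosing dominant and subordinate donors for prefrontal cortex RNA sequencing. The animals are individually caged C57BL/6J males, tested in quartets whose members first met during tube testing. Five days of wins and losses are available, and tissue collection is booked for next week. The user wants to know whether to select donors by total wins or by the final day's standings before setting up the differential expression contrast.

Postpone collection, because either label may be noise. Strangers meeting only in the tube usually keep trading places through the first week. First let every pair spend 30 to 60 minutes together in each male's home cage. Each male's fraction of the pair's defensive time predicts how low he will rank, unlike attacks or matched weights. Then repeat daily tube tournaments for at least seven days, choosing donors only after four unchanged round robins. Laboratories report mixed results with this approach, so confirm that your ranks are steadier than simulated coin flips before sequencing.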